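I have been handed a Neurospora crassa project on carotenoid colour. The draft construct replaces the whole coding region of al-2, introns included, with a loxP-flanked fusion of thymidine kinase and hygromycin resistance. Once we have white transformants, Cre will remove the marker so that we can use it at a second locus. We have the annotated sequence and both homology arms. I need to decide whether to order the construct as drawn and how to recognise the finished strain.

Cre will leave 34 bp of loxP plus any cloning sequence outside the sites. Does that matter here? It would if I needed the gene to work again. A scar in a short fungal intron can weaken a gene even with its splice signals intact, and I would then insert about 7 bp upstream of the start codon. That preference rests on little evidence and labs report mixed results, so I would check restored colour against wild type.

But this construct removes the entire coding region. There will be no al-2 function for a scar to disturb, and I can order it as drawn.

I will purify a correctly targeted white transformant, treat its protoplasts with Cre and select on fluorodeoxyuridine, with a control lacking Cre to show the background. Colonies will be white before and after excision, so PCR must identify the finished strain. Two flanking primers and one cassette primer will do. I want the deletion product, including the scar, with neither a cassette band nor a wild-type band.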